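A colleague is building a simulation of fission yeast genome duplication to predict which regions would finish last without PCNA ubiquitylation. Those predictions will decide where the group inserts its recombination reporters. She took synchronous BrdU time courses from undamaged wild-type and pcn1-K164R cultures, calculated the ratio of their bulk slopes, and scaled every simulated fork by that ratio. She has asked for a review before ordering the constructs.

Using K164R to stand for absent ubiquitylation is customary, but it builds a probably defective clamp into the simulation. Removing the ubiquitin ligase Rad18 leaves bulk progression almost normal, and removing either Rad18 or the SUMO ligase Pli1 fails to reproduce the allele's loss of bound Polε. Her scaling factor describes the allele.

The order should wait. Findings differ among laboratories, so she should first compare wild type, K164R, rad18Δ, their double mutant and pli1Δ, separating entry from progression. Only defects shared by rad18Δ and K164R, and no worse in the double, belong in the simulation.

She should then refit using sequenced BrdU immunoprecipitates from rad18Δ and wild type. For each 300 bp bin, divide depth-normalised counts by unreplicated input, multiply by G (dot-blot signal over its final value), and divide by the bin's fully replicated enrichment. Fit cumulative normals against G and compare at 0.25, 0.5 and 0.75.

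Late regions between origins should lag. Reduced loaded PCNA and extra single-stranded gaps would corroborate that defect before she chooses reporter sites.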